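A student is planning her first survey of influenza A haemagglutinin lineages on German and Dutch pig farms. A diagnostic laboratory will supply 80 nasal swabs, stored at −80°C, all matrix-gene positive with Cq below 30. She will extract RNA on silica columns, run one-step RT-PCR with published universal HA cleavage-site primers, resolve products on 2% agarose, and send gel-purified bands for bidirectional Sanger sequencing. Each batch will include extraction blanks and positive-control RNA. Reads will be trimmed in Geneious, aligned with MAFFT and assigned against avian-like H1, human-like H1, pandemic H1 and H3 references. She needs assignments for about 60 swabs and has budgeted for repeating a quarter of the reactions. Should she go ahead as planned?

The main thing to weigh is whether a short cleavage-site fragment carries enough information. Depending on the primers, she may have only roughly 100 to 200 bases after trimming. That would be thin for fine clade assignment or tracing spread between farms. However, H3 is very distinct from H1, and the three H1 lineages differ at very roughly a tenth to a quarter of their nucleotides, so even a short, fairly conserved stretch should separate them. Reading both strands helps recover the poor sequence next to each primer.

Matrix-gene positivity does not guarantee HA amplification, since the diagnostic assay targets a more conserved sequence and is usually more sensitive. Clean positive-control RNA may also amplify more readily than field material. Her swabs should hold enough RNA, so the open question is whether the primers fit these viruses. Cleavage-site primers mainly serve avian pathotyping and are generally designed around bird sequences. Her lineages have evolved for decades in pigs or people, and a few changes near a primer's 3′ end can defeat even a strong sample. Repeats would fail for the same reason. She can afford only twenty losses, so poor fit to one common lineage could both sink the target and skew the survey.

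I would tell her not to start as planned. She should first align the primers against recent German and Dutch swine sequences, expecting to replace them with a pool of one matched pair per lineage, each spanning about 200 bases across the cleavage site. The rest of the workflow can stay.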